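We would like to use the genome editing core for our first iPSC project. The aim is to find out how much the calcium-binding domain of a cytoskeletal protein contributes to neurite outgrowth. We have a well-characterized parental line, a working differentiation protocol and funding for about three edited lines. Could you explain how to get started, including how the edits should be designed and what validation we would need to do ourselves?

Book a design consultation with the core, bringing your neuronal isoform, domain boundaries and parental line records. Allow roughly four to six months for validated clones.

1. I'd request three homozygous edits. An in-frame domain deletion measures the domain's contribution, a knockout sets the scale, and point mutations in calcium-coordinating residues test calcium binding. A calcium-blind domain can lock a protein on or off, or mislocalize it, so it may do more harm than a missing domain and cannot substitute for the deletion.
2. Choose deletion boundaries from a structure or AlphaFold model, preserve splice signals and neighboring motifs, and target an early shared exon for the knockout. Test the variants' stability by transient expression first.
3. Ask for two or three independent clones per edit, plus unedited clones from the same process. If funding means only three clones, choose two deletions and one knockout.
4. Agree who checks genotype, karyotype, pluripotency, mycoplasma and likely off-target sites. Include on-target copy number, because a large deletion can masquerade as homozygosity.
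5. Expect to check splicing, protein abundance and localization in neurons yourselves, plus folding and calcium binding with purified domains. Reduced protein would confound your comparison.

Bank clones early, then measure outgrowth blind in at least three independent differentiations at matched density, treating clones and differentiations as your replicates. Pilot the assay during editing to learn how many you'll need. If the point mutant does worse than the deletion, lost calcium binding alone can't explain the gap, since both lack it. Base your estimate on the deletion, provided that protein folds and localizes normally.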